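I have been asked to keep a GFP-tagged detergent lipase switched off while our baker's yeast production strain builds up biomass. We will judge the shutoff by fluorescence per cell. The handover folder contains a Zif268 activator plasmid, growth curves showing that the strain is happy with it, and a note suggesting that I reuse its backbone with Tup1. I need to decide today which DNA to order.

Those growth curves only tell me that the activator is tolerated. Zif268 recognises just nine bases, so it probably also sits at native genes, where Tup1 could silence something essential. With Tup1 or the Sin3 C-terminus attached, I might never get a colony to pick, even using a modest promoter on a centromeric plasmid. I will order TetR–Tup1 with a nuclear localisation linker and put four tet operators in the lipase promoter. That fusion should repress while allowing normal growth. The evidence is only qualitative, so I will plate an empty-vector control alongside it.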